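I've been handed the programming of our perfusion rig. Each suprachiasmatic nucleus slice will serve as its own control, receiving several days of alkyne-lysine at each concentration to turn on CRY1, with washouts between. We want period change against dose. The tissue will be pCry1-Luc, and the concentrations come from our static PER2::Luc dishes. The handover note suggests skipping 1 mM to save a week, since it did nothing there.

Those dishes had luciferase fused to PER2, which CRY1 binds. My slices have native PER2 and will probably respond more, so copying the old curve would set my expectations too low. I'll add 0.7–1 h across 1–10 mM. That means roughly double at the top and nearly an hour at 1 mM, so that step stays in. I'll power it for a cautious 0.6 h. The evidence is slim and the mechanism unproven, so first I'll run both lines on the rig with one virus batch.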